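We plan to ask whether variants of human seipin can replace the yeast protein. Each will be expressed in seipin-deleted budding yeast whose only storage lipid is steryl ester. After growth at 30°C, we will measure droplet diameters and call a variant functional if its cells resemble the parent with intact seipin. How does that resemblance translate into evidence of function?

The host stores only steryl esters, so at 30°C its droplets can be few and small, and seipin loss barely visible. Rescue is judged within the gap between parent and empty-vector deletion. If that gap is narrow, dead variants also resemble the parent. The gap must therefore be widened. In BY-derived cells, 37°C gives more droplets and a pronounced defect, probably partly through extra steryl ester, though membrane lipids also change. Compare both temperatures in your host using 24-hour cultures, and score rescue only where the empty-vector deletion is clearly abnormal.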